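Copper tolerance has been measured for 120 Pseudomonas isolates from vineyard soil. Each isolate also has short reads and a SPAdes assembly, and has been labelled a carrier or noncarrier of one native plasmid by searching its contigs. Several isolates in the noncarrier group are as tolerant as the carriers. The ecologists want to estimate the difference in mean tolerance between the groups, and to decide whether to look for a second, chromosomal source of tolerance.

Let true carriers have mean tolerance A and true noncarriers mean B. The labels were assigned after assembly, which can eliminate a fully sequenced plasmid from contigs and graph alike. Some fraction f of the labelled noncarriers may therefore be carriers.

If these are typical carriers, that group's mean is fA + (1 − f)B, and the observed difference is (1 − f)(A − B). The association shrinks, and the missed carriers appear to need another mechanism. The assemblies cannot reveal f, so the labels must be checked against the reads.

For every labelled noncarrier, tolerant or not, map trimmed reads jointly to its assembly and the plasmid. Compute covered plasmid bases / plasmid length and median plasmid depth / median chromosomal depth. Relabel isolates with almost complete coverage at carrier-like depth, judged against positive and negative controls. Seek supporting reconstructions with plasmidSPAdes, without treating failure as absence, and decide borderline cases by PCR on the sequenced DNA.

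Then recompute the difference. A second mechanism becomes worth pursuing if tolerant isolates remain whose reads, at adequate depth, lack plasmid-specific coverage.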